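Heating coated nanotubes in oxygen is supposed to reveal how much polymer they carry, from the weight that burns away. With polyamine coatings, some nanotube carbon probably burns as well, and is recorded as polymer.

Phosphate flux across mouse intestine is supposed to reveal passive permeability. At low millimolar concentrations, however, transport proteins add their share to diffusion, and permeability comes out too high. Neither method distinguishes its target from a second source of the same reading.

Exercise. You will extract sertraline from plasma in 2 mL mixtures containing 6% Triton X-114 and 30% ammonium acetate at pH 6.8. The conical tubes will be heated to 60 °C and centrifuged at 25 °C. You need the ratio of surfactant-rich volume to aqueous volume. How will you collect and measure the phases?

Solution. The target must be measured in bulk, so anything collected with it will count towards it. Aqueous liquid corresponds to the burnt carbon and the carried phosphate. Left with the surfactant, it enlarges the numerator and shrinks the denominator, exaggerating the ratio.

Where that liquid lies has to be known or observed. At 20–30% ammonium acetate, expect aqueous layers both above and below the surfactant, so decanting does only part of the job. Confirm the layers, then decant and measure the upper one. Slowly withdraw the lower one with a microsyringe at the tube bottom, and measure that too. Measure the surfactant phase last, before adding solvent, and report Vs/(Vupper + Vlower).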